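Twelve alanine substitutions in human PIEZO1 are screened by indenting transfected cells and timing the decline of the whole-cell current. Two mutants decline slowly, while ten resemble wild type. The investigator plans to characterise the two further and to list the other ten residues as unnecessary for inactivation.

**Are those ten residues ruled out?**

No. Cells relax beneath a stationary indenter, so channels probably close through loss of force. Even severely defective inactivation can then yield a normal time constant.

**Which mutants need another assay?**

All twelve need cell-attached pressure clamp, ideally as the primary screen. Compare peak divided by end current during 500 ms of near-saturating suction, and test availability after a conditioning pulse. Normal inactivation requires both to match wild type.

**Does indentation always hide defects?**

It does not, and reports are mixed. Check by comparing each mutant's results across the two assays.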